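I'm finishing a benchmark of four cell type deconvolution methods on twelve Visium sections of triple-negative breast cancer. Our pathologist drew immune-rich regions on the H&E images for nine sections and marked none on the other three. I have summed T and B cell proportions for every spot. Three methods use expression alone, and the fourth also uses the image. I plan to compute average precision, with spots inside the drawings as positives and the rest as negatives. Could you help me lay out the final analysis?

Your negatives need verifying first. Drawings can leave out entire infiltrates, even on sections with nothing marked, and the method that finds them loses points. With half the true positives unmarked, a perfect detector's average precision would be only about 0.5.

Start by viewing expression-only estimates beside an image-based lymphocyte map for all twelve sections. Unmarked areas that are high in both are suspect.

The decisive step is blinded review. For each method and section, take unmarked spots above Q3 + 1.5 × IQR, then pool them. Add equally many random other spots and a sample from inside the drawings. Have another pathologist rate shuffled, spot-sized crops from 1 to 3 for infiltration, seeing neither group nor prediction. Candidates that exceed random spots in a one-sided rank-sum test and resemble the drawn regions point to omissions.

Decide beforehand which grade means positive. Then report rankings with the original labels, with reviewed spots corrected, and with disputed spots removed. If the order changes, call it unresolved. Your fourth method may share the reviewer's visual mistakes, so confirm its gains with an independent stain.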